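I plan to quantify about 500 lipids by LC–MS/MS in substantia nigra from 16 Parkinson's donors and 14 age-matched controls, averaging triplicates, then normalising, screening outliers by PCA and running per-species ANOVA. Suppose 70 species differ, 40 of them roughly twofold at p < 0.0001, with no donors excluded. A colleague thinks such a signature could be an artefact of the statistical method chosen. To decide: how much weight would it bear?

The signature would bear considerable weight. Its core of 40 species would be strong evidence of a lipid difference between the groups, and very unlikely to be a product of the statistical method.

Testing 500 lipids in 30 donors does invite false positives, so the number expected matters. If nothing truly differed, about 25 species would pass p < 0.05, but only 0.05 species on average would pass p < 0.0001. Here there are 40. That threshold is also the Bonferroni cutoff for 500 tests, so all 40 survive a strict correction. Related lipids move together and may represent only a few biological changes, but the correction remains valid when tests are correlated.

The choice of test would matter if these results were marginal. With two groups, ANOVA is equivalent to a t test, and p < 0.0001 with 16 and 14 donors requires the means to be separated by roughly 1.7 within-group standard deviations or more. Differences that large should remain evident with Welch's test, a rank test or a permutation test. One or two extreme donors would struggle to create them, because they would inflate the variance as well as shift the mean.

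The earlier processing offers little room for an artefact either. Averaging triplicates correctly makes the donor the unit of analysis, and the PCA screen removed nobody, so it cannot have shaped the result. A normalisation error would tend to shift most species together, whereas here about 430 show no detectable difference and a subset changes twofold.

The other 30 species have weaker support and should be listed with their false discovery rate adjusted values, since some may come and go between methods. The planned analysis can stand, with the 40 reported as a robust lipid signature of Parkinson's substantia nigra in this cohort.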